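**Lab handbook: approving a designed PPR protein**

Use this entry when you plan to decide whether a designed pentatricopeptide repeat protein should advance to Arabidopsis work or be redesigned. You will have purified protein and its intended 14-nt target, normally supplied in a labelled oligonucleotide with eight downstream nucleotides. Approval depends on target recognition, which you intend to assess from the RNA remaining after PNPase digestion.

1. Order a version ending 0–1 nt after the target. PNPase can destroy short, tailed sites despite binding, making a good design look faulty.
2. Digest it beside the standard oligonucleotide, because the tail's effect is inconsistent between labs.
3. Score full-length RNA against protein without PNPase, to allow for contaminating nucleases.
4. Require complete digestion in BSA and nonbinding RNA controls, to establish specificity.
5. Advance the design if either version is specifically protected. Otherwise, run a gel shift before deciding to redesign.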